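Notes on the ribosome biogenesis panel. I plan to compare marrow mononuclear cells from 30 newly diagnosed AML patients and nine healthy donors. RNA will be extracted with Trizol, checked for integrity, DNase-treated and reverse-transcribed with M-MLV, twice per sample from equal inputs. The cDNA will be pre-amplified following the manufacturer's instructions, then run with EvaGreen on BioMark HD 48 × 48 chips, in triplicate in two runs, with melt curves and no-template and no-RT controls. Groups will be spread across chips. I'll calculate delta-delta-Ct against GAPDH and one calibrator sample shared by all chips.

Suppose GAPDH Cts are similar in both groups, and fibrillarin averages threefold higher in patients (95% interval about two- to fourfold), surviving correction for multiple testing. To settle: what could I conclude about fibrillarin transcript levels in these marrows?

Let's start with the size of the effect: threefold is about 1.6 cycles, so we need to see whether the method could manufacture that gap between groups.

Pre-amplification is the obvious candidate. Assuming 14 cycles, we gain roughly 16,000-fold, and an assay multiplying by 1.9 per cycle instead of 2 ends up twofold short. But that shortfall applies to patients, donors and calibrator alike, so it cancels. To invent our result, fibrillarin would have to amplify about 8% better per cycle, relative to GAPDH, specifically in patients. With the same primers, checked RNA and equal inputs, that is unlikely.

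Could something run out? At a typical 50 nM in 5 µL, we have about 150 billion copies of each primer. A rough 100,000 to a million starting GAPDH templates would yield 2 to 16 billion products, using around a tenth at most. At the other extreme, a rough 10,000 fibrillarin templates would still leave thousands of copies in each 10 nL chamber after dilution. Sampling noise is then a few percent, against a 200% increase. We should be clear of both saturation and dropout, and spreading groups across chips protects us from chip effects.

Then we look at the denominator. GAPDH would need to fall about 1.6 cycles' worth in patients to explain the ratio, yet its Cts are similar from equal RNA inputs. The difference therefore lies with fibrillarin.

So we can conclude that fibrillarin mRNA is about threefold higher on average, plausibly two- to fourfold, relative to GAPDH in these patients' marrow mononuclear cells, and we would expect conventional qPCR to agree. That describes the sampled populations, blast-rich in patients and mixed in donors, and leaves open whether blasts exceed normal progenitors cell for cell.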